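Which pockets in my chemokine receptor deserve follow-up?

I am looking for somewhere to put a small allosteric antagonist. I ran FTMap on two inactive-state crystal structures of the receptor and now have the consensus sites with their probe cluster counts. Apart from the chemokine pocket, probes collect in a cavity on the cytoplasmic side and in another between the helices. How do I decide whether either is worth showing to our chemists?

Those counts arise as pockets compete for limited probe clusters, and a GPCR's orthosteric and lipid sites take a share. The soluble-protein druggability cutoff of 16 therefore misleads here, since potent modulators can bind at hot spots with roughly half that.

Run FTSite too. Keep each cavity that, in either structure, contains a top-three FTMap hot spot (numbered 0 to 2) or matches a top-three FTSite site. Before rejecting one, sum its hot spots with centers within about 5 Å and rerank. Present the survivors as candidates that need testing.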